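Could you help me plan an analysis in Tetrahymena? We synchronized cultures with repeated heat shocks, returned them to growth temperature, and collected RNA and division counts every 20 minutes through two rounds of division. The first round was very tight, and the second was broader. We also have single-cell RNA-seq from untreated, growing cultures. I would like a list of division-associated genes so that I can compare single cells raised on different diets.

Let your untreated cells decide which time points define the list, and start with the approach to the second division as your candidate.

The tight first round is tempting, but those cells are recovering from heat, and transcripts can peak before division is visible. In cold-synchronized Dictyostelium, the first division poorly reproduces the normal mitosis and replication program, and growth genes are already peaking as it finishes. A signature centered there can come out backward. Whether your ciliates behave similarly needs checking, and their windows must come from your own data.

1. From your counts, provisionally mark the run-up to the second division as the positive window and the preceding growth phase as the reference. Exclude early recovery from the contrast.

2. Express each well-detected gene at each time as a percentage of its summed normalized expression. Retain genes whose maximum exceeds their median by more than 1.5 median absolute deviations, and bin them by peak time.

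3. Cluster the untreated cells separately and find markers, for example with AUC above 0.8. Look for a division cluster and a growth cluster rich in translation and respiration genes.

4. Test each marker set against each bin with a hypergeometric test, using genes measured in both datasets as background. Move your windows to where the overlaps fall. This step matters most, because an early bin can have convincing mitotic annotations yet match normal cells poorly.

5. Keep genes that peak in the positive window and are significantly higher there than in the reference. Score cells by their average scaled expression of these genes.

6. Confirm that the score climbs before the second division, drops afterward, and is not driven by ribosomal genes.

This contrast has not been benchmarked as a classifier, and agreement with the clusters that guided it is circular. Check each diet independently with EdU labeling and division counts, since poorly fed cells might express these genes while stalled.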